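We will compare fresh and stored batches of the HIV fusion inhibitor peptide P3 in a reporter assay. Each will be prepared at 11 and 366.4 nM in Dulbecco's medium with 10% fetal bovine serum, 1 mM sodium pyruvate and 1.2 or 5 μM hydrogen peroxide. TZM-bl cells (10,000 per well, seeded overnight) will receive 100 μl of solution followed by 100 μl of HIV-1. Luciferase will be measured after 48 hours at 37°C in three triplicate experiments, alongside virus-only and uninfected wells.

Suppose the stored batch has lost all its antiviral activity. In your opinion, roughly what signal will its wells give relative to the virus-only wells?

Let's start with what could lower luciferase once the peptide no longer blocks entry. The obvious candidate is peroxide, because injured reporter cells would give less light and mimic inhibition.

At the higher dose, we have 5 μM in 100 μl, or 0.5 nmol per well. Adding virus halves the concentration to 2.5 μM, and the lower dose becomes 0.6 μM. HeLa-derived cells such as TZM-bl generally need roughly tens to hundreds of micromolar for substantial killing, so we are at least tenfold short even if all the peroxide survives.

Now we set that beside 1 mM pyruvate, which destroys peroxide and is in at least 200-fold excess, so it cannot run out. With a rough rate constant of 2 per molar per second, we get a half-life of about six minutes, or twice that if the virus addition halves the pyruvate. Serum and the cells remove more. The peroxide is therefore essentially gone within an hour, much of it perhaps before reaching the plate, while our signal develops over 48 hours. Such a small, brief exposure is also unlikely to damage the virus or noticeably stimulate the reporter's promoter. That leaves inactive peptide at final concentrations of 5.5 and about 183 nM, a trace beside the serum protein.

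We should expect the stored batch to give roughly 100% of the virus-only signal after subtracting the uninfected background, within ordinary assay scatter, at both peptide concentrations and both peroxide levels.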